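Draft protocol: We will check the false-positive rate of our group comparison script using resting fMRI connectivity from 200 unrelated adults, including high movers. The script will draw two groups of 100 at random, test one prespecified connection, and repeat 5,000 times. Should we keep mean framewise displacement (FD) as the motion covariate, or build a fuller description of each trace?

Comments: A fluctuating nuisance is represented here by its average, which can hide differences in pattern. To bias a comparison, however, that pattern must be systematically associated with group membership. Real groups can share a mean FD yet differ in spikiness, spectrum or autocorrelation, potentially confounding connectivity.

Your labels come from a random draw, so they have no such association. Chance imbalances are part of the sampling variation being tested, and mean FD will do.

1. Calculate mean FD for each participant.
2. Fit the usual model to every random split.
3. Check that about 5% of splits give p < 0.05.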